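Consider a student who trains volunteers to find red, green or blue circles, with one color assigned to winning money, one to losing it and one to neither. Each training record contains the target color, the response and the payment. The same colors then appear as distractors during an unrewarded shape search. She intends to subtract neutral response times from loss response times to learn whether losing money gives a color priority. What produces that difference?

Each training trial ends in success, with expected payment C, or failure, with expected payment M. At accuracy p, earnings average M + p(C − M). Attention raises p, so it pays whenever C − M is positive, even if both payments are negative. Charging 2¢ for success and 8¢ for failure therefore favors attending by 6¢.

A costly color requires C < M. Fix M = 0 for every color's errors and timeouts. Let loss successes give C = 0.8(−10¢) + 0.2(+10¢) = −6¢. Swap the probabilities for gain, and leave neutral at zero.

A perfect earner would now abandon loss targets. Real volunteers, left to discover the rules, mostly persist with somewhat lower accuracy.

Successes equal presentations times accuracy, so equal presentations would leave the loss color undertrained. Always presenting the color with the fewest successes, with random tiebreaks, holds the totals within one.

Finally, a failure may conceal detection followed by refusal. That predicts loss capture, especially in people who afterward link payment to color, so test that interaction. Finding neither counts against refusal without disproving it.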